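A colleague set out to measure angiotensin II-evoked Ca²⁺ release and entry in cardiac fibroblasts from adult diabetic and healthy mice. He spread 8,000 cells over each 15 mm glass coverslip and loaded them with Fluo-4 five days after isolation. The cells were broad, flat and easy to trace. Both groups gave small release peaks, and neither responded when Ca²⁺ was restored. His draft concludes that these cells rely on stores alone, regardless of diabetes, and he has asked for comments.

Spreading cells out is the usual preparation for single-cell imaging, but here it can erase the response being measured. Sparse cardiac fibroblasts on glass become myofibroblast-like in about five days, with reduced release and entry that may be undetectable. Dividing his cell number by the wetted area, πd²/4, gives roughly 45 cells/mm², far below the working target of 300. His conclusion should wait for a repeat, in which the essential change is the size of the seeding drop.

1. Put the non-myocyte fraction of each heart into a 25 cm² flask with 10% serum, and remove unattached material with a medium change two hours later.
2. After 24 hours, detach with trypsin for about three minutes, wash, count and adjust to 1,000 cells/µL.
3. Set 10 µL centrally on dry glass, keeping it within about 6 mm. With full attachment, this yields 350 cells/mm² or more.
4. Let the cells attach for one to two hours in a humidified incubator, guarding against drying. Top up gently with 1–2 mL of medium.
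5. Change from serum to 0.01% bovine serum albumin for at least the final 24 hours.
6. Record on days four to six from the interior of the patch, using a small region within each cell.

Before comparing groups, he should count nuclei per area and stain a spare coverslip for α-smooth muscle actin, a myofibroblast marker that correlates with weak signaling. Healthy controls should show a short peak with 100 nM angiotensin II in Ca²⁺-free buffer, followed by a lower plateau when 2 mM Ca²⁺ is restored. Density and culture age must match, since unequal growth could look like an effect of diabetes.

The target is approximate and thinly tested. If entry is still absent, he should review the counts and staining, then try a range of densities in his own medium.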